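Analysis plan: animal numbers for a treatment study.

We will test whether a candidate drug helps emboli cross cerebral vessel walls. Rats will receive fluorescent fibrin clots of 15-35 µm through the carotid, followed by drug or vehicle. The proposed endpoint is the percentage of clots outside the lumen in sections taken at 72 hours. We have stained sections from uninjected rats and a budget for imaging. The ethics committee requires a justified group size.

Group size cannot be calculated until the endpoint is shown to be measurable. In rats, fibrin clots this small can be undetectable in both vessels and parenchyma by 24 hours. The 72-hour percentage would then have no denominator, however many animals were enrolled.

Because evidence for this speed is limited, we will first pilot our preparation, collecting brains immediately and at 1, 3, 6 and 24 hours. Each injection will include a low, known dose of polystyrene beads in another color. Rats with few or no beads will be excluded as failed deliveries. The immediate group must show labeled clots.

We will estimate the fraction remaining by dividing each clot-to-bead ratio by the immediate ratio, recognizing that fragments can inflate it. The endpoint will move to a time when enough clots survive to score, and variation between rats at that time will inform the power calculation.

If clots vanish before measurable crossing occurs, we will size a seven-day bead experiment instead. Its conclusions will apply only to non-degradable particles.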